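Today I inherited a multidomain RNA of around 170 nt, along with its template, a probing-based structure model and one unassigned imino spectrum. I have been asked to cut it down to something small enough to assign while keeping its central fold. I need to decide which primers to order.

I can't trust the model's ends or stop at my first misfolded fragment, because cutting further may remove a mispairing strand and restore the fold. I'll order primers every 10 nt from both ends, make symmetric cuts, then asymmetric ones extending past any failures. Each imino spectrum must keep the core peaks and gain none against full length under identical conditions. Wherever neighbours bracket a change, even two failures, I'll move one end a nucleotide at a time. One residue might decide the fold, and only scanning will tell me.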